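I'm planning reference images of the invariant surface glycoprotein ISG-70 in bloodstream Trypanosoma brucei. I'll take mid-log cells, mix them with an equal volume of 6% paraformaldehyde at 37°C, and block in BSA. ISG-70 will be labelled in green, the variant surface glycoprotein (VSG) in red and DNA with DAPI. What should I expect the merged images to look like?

One of your targets sits beneath a dense layer of the other, and you will cross-link both before adding antibodies. Staining reports the sites left open, so anything lying over a protein can make it look rare. Vaccine researchers meet this when a sugar chain shields one site on an HIV envelope protein, and cells carrying plenty of it barely stain.

Your shield is VSG. Expect red cells with blue DNA and no detectable green, which could tempt you to discard a good antibody. Fixation at 37°C abolishes ISG-70 staining, probably because mobile VSG molecules become linked above it. Adding Triton won't recover the signal, as it removes lipid and leaves cross-linked protein behind.

Get the cells cold before they meet fixative. Dilute them immediately with five volumes of ice-cold PBS, pH 7.5, containing 10 mM glucose and 40 mM sucrose. Pellet at 4°C, wash once and resuspend in the same cold buffer. Then add an equal volume of ice-cold 6% paraformaldehyde and hold at 0°C for 10 minutes. After two washes you can block and stain at room temperature, and both proteins should be visible.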